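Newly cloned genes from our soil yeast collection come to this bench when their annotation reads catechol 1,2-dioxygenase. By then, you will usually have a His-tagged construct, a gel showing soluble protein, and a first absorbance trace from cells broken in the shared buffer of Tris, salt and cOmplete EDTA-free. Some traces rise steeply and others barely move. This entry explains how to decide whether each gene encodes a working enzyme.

1. Log weak traces from the shared buffer as "inconclusive, inhibitor interference suspected." This matters most, because Roche cOmplete EDTA-free can leave less than a tenth of the activity despite lacking EDTA. The warnings here rest on one yeast enzyme, and the ingredient responsible is unknown, so check each candidate.

2. Before screening more genes, split a fresh pellet. Lyse both halves cold near pH 7.5, one with cocktail and one without. Keep EDTA out, as it also inhibits. Desalting old lysate is no substitute, because the inhibition may not reverse.

3. Assay promptly and never freeze. Freezing can destroy activity, and crude extract can lose about half in a day at 4°C.

4. Follow 260 nm with 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C. Run empty-vector and known-active controls. An active enzyme from another species validates the assay, but may tolerate a buffer that yours cannot.

5. Subtract the empty-vector slope to remove background. Calculate U/mL as (absorbance change per minute × assay volume) / (16.8 × path length in cm × sample volume), using matching volume units.

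6. Add cocktail to some inhibitor-free lysate, reproducing the original dose and exposure. Activity gained by omission and lost on addition confirms interference. Mark the gene functional and repeat earlier negatives, which may share the cause.

7. If the protein degrades, test single inhibitors in the same way or purify quickly by metal affinity. Desalt and refrigerate the product, which can keep for weeks. Avoid leftover nickel, zinc and polyethylene glycols, since all can inhibit.

8. Explore iron loading, tag placement and other substrates only if fresh, inhibitor-free material stays inactive. Extra iron need not help, and ferrous sulfate can inhibit, although poor loading remains possible. Hydroxyquinol cleavage alone does not overturn the annotation, because one enzyme can cleave both substrates.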